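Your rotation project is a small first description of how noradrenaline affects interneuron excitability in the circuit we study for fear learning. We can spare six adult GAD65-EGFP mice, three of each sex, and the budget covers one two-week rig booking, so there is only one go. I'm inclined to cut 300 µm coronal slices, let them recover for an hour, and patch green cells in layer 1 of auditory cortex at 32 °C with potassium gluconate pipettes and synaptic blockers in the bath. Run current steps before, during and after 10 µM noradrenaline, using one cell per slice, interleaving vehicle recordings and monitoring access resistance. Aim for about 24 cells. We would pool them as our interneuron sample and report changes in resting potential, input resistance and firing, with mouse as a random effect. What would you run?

With only one booking, I most need to know that a change during noradrenaline really belongs to the drug. Whole-cell dialysis or a deteriorating recording can shift resting potential, input resistance and firing over the same few minutes. However, the interleaved vehicle cells will drift too, access resistance is monitored, and washout gives further evidence, even if recovery is incomplete. Altered input from neighbouring neurons could also pass for an intrinsic response, but the blockers remove the fast synaptic part of that, and one cell per slice prevents carryover.

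I thought harder about pooling. GAD65-EGFP lines generally favour interneurons derived from the caudal ganglionic eminence, so in deeper layers I would risk mistaking a property of the labelled subset for one of interneurons generally. Layer 1, though, has almost no parvalbumin cells and few somatostatin cell bodies to miss, so I am fairly confident that green cells are a reasonable sample there. They still include neurogliaform and other types, and opposing responses could average to something resembling no effect. Because each cell has its own baseline, that should be visible as a wider spread of changes than in vehicle. Dividing about 24 cells into subtypes would leave too few in each to say much.

Six mice cannot settle a sex difference either, but a first description doesn't need to, and the random effect acknowledges that cells share an animal. Four usable recordings per adult mouse seems realistic, and six recording days leave some slack in the fortnight.

I would run it as you have proposed, pooling the cells and reporting the three measures against vehicle as the response of GAD65-EGFP interneurons in layer 1 of auditory cortex.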